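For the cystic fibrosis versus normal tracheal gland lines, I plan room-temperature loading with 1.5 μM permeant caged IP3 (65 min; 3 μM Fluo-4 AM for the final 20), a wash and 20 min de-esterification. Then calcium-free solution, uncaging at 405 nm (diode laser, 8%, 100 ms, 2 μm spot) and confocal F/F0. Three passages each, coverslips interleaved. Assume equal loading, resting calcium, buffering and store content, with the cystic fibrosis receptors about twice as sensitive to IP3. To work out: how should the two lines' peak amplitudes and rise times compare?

The obvious reading is that the cystic fibrosis line gives a higher peak F/F0 and a shorter rise time. Equal loading and identical flashes deliver the same IP3 dose, and receptors that are twice as sensitive respond roughly as normal ones would to double that dose. More channels open at once, and their calcium recruits neighbouring channels sooner. With no external calcium, and with matched baselines, buffering and stores, the difference reflects receptor-mediated release.

Saturation could undo this. If the flash freed enough IP3 to drive both receptor populations maximally, or if the calcium saturated Fluo-4, the peaks would converge. That would take a strong stimulus, and this one is modest. The cage absorbs only weakly at 405 nm, the laser is at 8% for 100 ms, and the IP3 comes from a 2 μm spot and is diluted as it diffuses into the surrounding cytoplasm. The response is therefore likely to be submaximal, which is where sensitivity matters. Interleaving the coverslips spreads any drift in laser output or loading across both lines.

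The obvious reading holds. Expect larger peaks, steeper upstrokes and a shorter time to peak in the cystic fibrosis cells across the three passages. The amplitude ratio need not be exactly two, because receptor recruitment is cooperative and the dye response is nonlinear.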